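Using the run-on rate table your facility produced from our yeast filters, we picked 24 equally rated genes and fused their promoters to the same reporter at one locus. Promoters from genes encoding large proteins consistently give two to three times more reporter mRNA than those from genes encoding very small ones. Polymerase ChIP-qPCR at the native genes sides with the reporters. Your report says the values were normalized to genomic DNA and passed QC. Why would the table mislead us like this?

Our table most likely carries a gene-length bias that overrates short genes relative to long ones. Among equally rated genes, the long ones would then have stronger promoters, as you found. With native ChIP agreeing, I would trust your reporters.

Genomic DNA normalization corrects for differences between spots, but not for where nascent label lies along a gene. Label tends to be weighted toward the 3′ end, possibly because polymerases move downstream during the run-on, so long whole-ORF probes can read low. The other possibility is that the calculation divided by length after genomic DNA had already accounted for it. Either error would reproduce well and pass QC based on replicate agreement.

We should first check the calculation and remove any second length division. Next, we should compare our rates with genome-wide Pol II ChIP from matching growth conditions, which has no run-on step and is our best guide to the real length trend. That means converting both to log2 z-scores and fitting a lowess curve against gene length for each, treating any partial probes separately. If ours falls more steeply, we can subtract the gap between the curves (run-on minus ChIP) from each gene's score, convert back to rates and reissue the table without new hybridizations. Please send us your 24 genes' results, which would make a good independent test if left out of the fit.

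Until then, compare table values only between genes of similar length and probe design, and choose further promoters by Pol II ChIP or NET-seq density.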